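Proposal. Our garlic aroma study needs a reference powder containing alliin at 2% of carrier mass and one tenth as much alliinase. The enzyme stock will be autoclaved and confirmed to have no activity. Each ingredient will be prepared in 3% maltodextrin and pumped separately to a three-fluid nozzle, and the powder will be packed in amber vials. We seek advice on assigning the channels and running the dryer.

Review. Spraying an enzyme alongside its substrate raises the possibility of reaction in flight. Small molecules probably migrate into a droplet's slowly drying interior, where a catalyst can go on working. With active alliinase, feeding the enzyme inside sacrifices over a fifth of the allicin, so it belongs outside.

That loss requires a working catalyst, however, and yours will be destroyed before it reaches the pump. Alliin can meet it anywhere in the droplet without being converted.

The conventional layout, with protein in the core, is therefore fine, and no channel comparison is needed. Run each feed at 2.5 mL/min, with a 120 °C inlet and an outlet no hotter than 50 °C, and bottle the powder as planned.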